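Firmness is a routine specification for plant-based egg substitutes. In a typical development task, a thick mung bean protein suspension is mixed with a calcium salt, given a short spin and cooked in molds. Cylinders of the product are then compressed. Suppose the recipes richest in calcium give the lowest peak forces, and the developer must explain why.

Compare each recipe's hardness with its small-strain storage modulus and a freshly cut face before blaming the protein. Calcium can weakly gel a raw mix, trapping air that a short spin leaves behind. Cooking merges these bubbles, unlike pressure setting, which shrinks them. The resulting cavities generally affect fracture more than modulus, so peak force alone can understate the network. Growing cavities with an unchanged modulus suggest defects, while a falling modulus in cavity-free samples suggests real weakening. Evidence for the cavity explanation is mainly visual, so see whether removing air restores firmness.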